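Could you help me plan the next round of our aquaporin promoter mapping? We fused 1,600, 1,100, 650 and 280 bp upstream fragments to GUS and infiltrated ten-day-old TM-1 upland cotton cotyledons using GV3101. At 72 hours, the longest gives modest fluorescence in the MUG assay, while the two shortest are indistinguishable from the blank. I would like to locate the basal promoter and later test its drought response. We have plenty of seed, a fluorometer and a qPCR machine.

Change the bacterial strain before interpreting those short fragments. GV3101 gives little expression in cotton cotyledons, so real activity can disappear into background.

1. Transfer all four constructs and a promoterless control into LBA4404 for the basal mapping. Plan on something like ten times your present signal, or four times that from EHA105. The supporting data are sparse, so run your old 1,600 bp culture alongside once. Make sure your GUS has an intron, which excludes bacterial expression.

2. Prepare suspensions at OD600 0.8–1.0 in half-strength MS (pH 5.8) containing 3% sucrose and 165 µM acetosyringone.

3. Briefly degas, add Tween 20 to 0.01%, and treat every seedling identically. These additives were worked out for EHA105, so verify them in LBA4404. Resort to 0.03–0.05% Silwet L-77 only if signal remains inadequate, because it boosts wound-responsive transcription along with expression.

4. Pilot the full-length and weakest constructs at three, four and five days. Adopt the day that best separates the weak one from background while the cotyledons still look healthy.

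5. Assay three or more independent seedlings per construct. Pieces of one cotyledon are only technical replicates. Divide the 4-MU formed by minutes and by milligrams of protein, then subtract the activity of the promoterless control in the same strain.

6. Measure the wound marker GhWRKY40 by qRT-PCR. Take ΔCt as its Ct minus that of GhUBQ7, and ΔΔCt as the inoculated ΔCt minus the untreated ΔCt. Induction is 2^(−ΔΔCt), and you should expect more of it with LBA4404.

7. Do the drought experiment with every construct in EHA105 plus 0.01% Tween 20, since a strong infection response could mask the regulation you want. Use those gentler conditions also to recheck any important deletion that removes W-boxes or other defense motifs.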